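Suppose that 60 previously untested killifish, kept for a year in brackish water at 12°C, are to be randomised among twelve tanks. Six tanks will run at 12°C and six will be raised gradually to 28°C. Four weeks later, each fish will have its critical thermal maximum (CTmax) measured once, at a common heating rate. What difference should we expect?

A quirky tank might imitate a temperature effect, but six tanks per treatment let us separate the two.

The design also trusts a fixed interval to define the animals' condition, although earlier surroundings can leave lasting marks. Diatoms grown with a little bacterial broth, for instance, later yield more colonies in an otherwise identical DNA transfer. In killifish, the lingering influence is warm acclimation and testing, which leaves CTmax about 1°C high after four cold weeks and narrows the apparent response.

That requires a warm spell or warm trial before the cold measurement. These fish have spent a year at 12°C without being tested, so neither is present.

Run the experiment as planned, and compare treatments with tank as a random effect. Expect the warm group's CTmax to be roughly 6 to 7°C higher, and read the difference as the mean acclimation response.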